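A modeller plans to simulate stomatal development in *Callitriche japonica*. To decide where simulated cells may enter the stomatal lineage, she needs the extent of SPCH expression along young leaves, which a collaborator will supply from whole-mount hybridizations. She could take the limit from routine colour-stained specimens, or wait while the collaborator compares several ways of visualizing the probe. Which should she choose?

**What could go wrong with the routine limit?** It could wrongly exclude the simulated leaf tip. Colour shows SPCH only basally here, whereas tyramide fluorescence with clearing and confocal imaging also reveals apical cells.

**Which option is better?** She should wait. Her collaborator should hybridize one size-matched batch and split it into routine development, longer development and the full fluorescence procedure, each with a sense control.

**Which limit enters the model?** She can use a colour limit that matches fluorescence with clean controls. If fluorescence alone adds cells, she should use its limit.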